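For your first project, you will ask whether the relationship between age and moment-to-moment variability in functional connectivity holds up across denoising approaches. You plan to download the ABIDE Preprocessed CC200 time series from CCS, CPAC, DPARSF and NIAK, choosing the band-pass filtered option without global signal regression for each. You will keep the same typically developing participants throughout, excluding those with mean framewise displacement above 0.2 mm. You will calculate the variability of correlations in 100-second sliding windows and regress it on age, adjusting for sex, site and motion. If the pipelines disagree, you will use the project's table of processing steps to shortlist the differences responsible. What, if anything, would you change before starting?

Start with how much information one window holds. A passband of 0.01 to 0.1 Hz gives about eighteen independent samples in 100 seconds, so a weak correlation will wander with a standard deviation near 0.24 even if the underlying connectivity never changes. A six-minute scan contains only three or four independent windows. Sampling variation will probably make up most of your measure, and any age effect will be a small addition.

That makes the effective bandwidth crucial. If one pipeline leaves in frequencies up to 0.25 Hz, the same window could hold nearly fifty samples, pulling that floor towards 0.14. Even an upper cutoff of 0.08 Hz would raise it by over a tenth. Age-related differences in the signal's spectrum could then appear differently across pipelines, and you might blame nuisance regression. A shared download label and a summary table cannot establish that the files have the same frequency content.

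Time could also differ between files. Dropping four initial volumes costs only a few percent of a scan, but NIAK's listed scrubbing could matter more. If frames were removed, a fixed number of rows would span longer, broken intervals, especially in restless children. Your mean displacement limit still admits individual spikes.

The other worries seem smaller. Your window covers one cycle of the slowest retained frequency, which is reasonable. Differing repetition times are manageable when windows are defined in seconds and site is modelled. Keeping the same participants removes sample composition as a source of disagreement, although residual motion could still bias all four results.

I would keep the design but inspect the downloaded series before fitting any age model, comparing their power spectra and their row counts within participants at each site. Interpret disagreement as a denoising effect only where bandwidth and timing match. I am confident that a mismatch would matter at this scale, though whether these files contain one remains a risk.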